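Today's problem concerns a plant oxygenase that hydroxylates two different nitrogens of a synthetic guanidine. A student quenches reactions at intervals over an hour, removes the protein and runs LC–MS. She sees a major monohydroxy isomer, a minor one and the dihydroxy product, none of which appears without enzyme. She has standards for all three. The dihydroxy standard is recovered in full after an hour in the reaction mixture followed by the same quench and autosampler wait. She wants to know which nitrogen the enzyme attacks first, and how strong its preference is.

Before we read these peaks as enzyme products, we should ask whether anything else could have made them. Some dihydroxyguanidines lose a hydroxyl without help from an enzyme. If they lose the one that went on first, they leave an isomer the enzyme may never have produced. Where that is possible, you let the protein-free samples stand and measure them again to see what grows as the dihydroxy compound fades.

But look at her standard. It goes through the incubation, the quench and the wait, and all of it comes back. Her product is stable under both assay and handling conditions, so its breakdown is not supplying the minor isomer. She can analyze the time course in the ordinary way.

First, she identifies each isomer by matching its retention time and fragments to the standards. If the peaks overlap, she quantifies fragments that distinguish them.

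Second, she converts peak areas to concentrations, using a separate calibration curve for each compound, because isomers need not respond equally.

Third, she plots concentration against time and takes the initial slopes, v₁ and v₂, for the major and minor isomers. This choice of window matters most. She needs the early, linear stretch, before much dihydroxy product has formed, because the second oxidation may consume one isomer faster and distort their ratio.

Fourth, she calculates v₁/(v₁ + v₂). That is the fraction of first hydroxylations that give the major isomer, and replicate reactions provide its uncertainty.

Finally, she offers each monohydroxy standard to the enzyme as substrate and measures how readily it becomes the dihydroxy product.

Her scheme gets a solid arrow from the guanidine to each isomer, labeled with its share, and an onward arrow from whichever isomers the enzyme accepts. She can report the minor isomer as a real product of the enzyme.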